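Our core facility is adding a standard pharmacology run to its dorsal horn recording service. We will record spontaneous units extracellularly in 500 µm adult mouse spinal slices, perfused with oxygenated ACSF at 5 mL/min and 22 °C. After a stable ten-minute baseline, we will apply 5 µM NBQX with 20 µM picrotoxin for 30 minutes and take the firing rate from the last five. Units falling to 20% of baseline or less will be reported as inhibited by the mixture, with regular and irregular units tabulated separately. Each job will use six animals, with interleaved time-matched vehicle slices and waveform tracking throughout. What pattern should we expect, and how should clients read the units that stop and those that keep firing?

Irregular units are the likelier ones to slow or stop, because their spikes often follow fluctuating synaptic input, much of it through the AMPA receptors that NBQX blocks. Regular units are more likely to be paced by their own membrane currents and keep firing. I am reasonably confident of that direction, but much less so of the proportions. Some units may accelerate as picrotoxin removes GABA-A inhibition.

Rundown or electrode drift could imitate inhibition, but the interleaved vehicle slices estimate how often that happens, and waveform tracking should expose a unit that fades away. Slow penetration into a 500 µm slice could imitate resistance, although 25 minutes at 5 mL/min before the measurement should be adequate at usual recording depths. Working at 22 °C will affect firing rates, but does so equally in both groups.

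The more substantial risk lies in interpretation. The mixture leaves NMDA receptors, most glycinergic transmission, peptide signalling and electrical coupling available. A unit that continues could therefore be intrinsically active or still driven by a disinhibited network, and these recordings cannot distinguish the two. Likewise, a unit that stops may have lost drive from an upstream neuron, so the drugs need not have acted on it directly. Your label, inhibited by the mixture, already stays within those limits.

Run the protocol as designed. Clients should read inhibition beyond the vehicle rate as evidence that firing depended on transmission sensitive to the mixture, most plausibly fast glutamatergic excitation. They should read continuing units as able to fire under this particular blockade, which is compatible with pacemaking but does not establish it.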